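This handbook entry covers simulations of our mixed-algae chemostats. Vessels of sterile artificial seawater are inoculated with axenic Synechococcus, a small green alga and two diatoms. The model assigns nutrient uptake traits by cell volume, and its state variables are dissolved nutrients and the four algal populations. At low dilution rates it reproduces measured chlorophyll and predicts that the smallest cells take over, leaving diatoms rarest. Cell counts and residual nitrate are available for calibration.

Scarce diatoms can be an artifact when a model gives grazers of every size the same low-prey refuge, which tends to overprotect small cells. These vessels and their model contain no grazers, so that cause is absent. Calibrate this as ordinary nutrient competition.

1. Enter the measured dilution rate, light and feed composition, because these set the growth each population must achieve to avoid washout.
2. Convert counts to carbon using measured cell volumes, because cell numbers exaggerate the importance of small species.
3. Fit growth and uptake parameters to the population time series and residual nitrate. Total chlorophyll cannot distinguish the four competitors.
4. Check which nutrient is limiting, since a shortage of silicate would put the diatoms at a further disadvantage.
5. Predict a vessel left out of the fit, to see whether the parameters carry over.

If the counts agree, accept the takeover. Under steady limitation by one nutrient, the species that balances dilution at the lowest concentration is expected to win, and it is often a small one.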